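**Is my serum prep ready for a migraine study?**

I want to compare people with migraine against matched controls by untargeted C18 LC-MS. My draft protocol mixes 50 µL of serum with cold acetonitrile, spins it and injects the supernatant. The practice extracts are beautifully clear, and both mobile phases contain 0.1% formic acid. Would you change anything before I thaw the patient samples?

**Best answer**

Your peaks come only from what stays dissolved when the serum proteins collapse. Many hydrophobic metabolites travel bound to those proteins and are thought to sink with them, so a clear extract can still give weak, inconsistent signals. Mobile-phase acid never touches what you left in the tube.

I would make the serum 1% formic acid **before** adding acetonitrile. Add 5.6 µL of 10% aqueous acid to your 50 µL, vortex for 30 seconds and rest every tube on ice for the same short time. Follow with 220 µL of cold acetonitrile, vortex, chill for 30 minutes and spin at 16,000 × g for 15 minutes at 4 °C. Include your blanks and pools. Using 0.1% is insufficient, and spiking the supernatant is too late.

Both ion modes should strengthen, though replicates tighten mostly in positive mode. Support comes from a single lab, so try at least five pooled aliquots per preparation. Look for higher intensities, lower CVs and preserved target compounds, especially tryptophan, which can drop. Then use one preparation for everybody.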